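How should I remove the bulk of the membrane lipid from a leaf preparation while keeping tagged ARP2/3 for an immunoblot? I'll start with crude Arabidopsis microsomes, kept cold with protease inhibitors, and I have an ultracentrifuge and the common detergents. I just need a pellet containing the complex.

Proteolysis is the usual worry, but cold and inhibitors already address it. The other issue is that you need one association to hold while others are dissolved, and fragile partners can vanish during such separations. Small RNAs, for example, can slip off ribosomes in sucrose gradients and appear to have been free all along.

That requires an attachment that yields under your conditions. ARP2/3 can be lost when aldehyde-fixed leaf cells are permeabilized for staining, hence the use of MBS crosslinking before and during that fixation. Your material, however, is crude microsomes, exactly where the complex is known to resist 1% Triton X-100.

Use the ordinary extraction, with no crosslinker. Resuspend the microsomes in cold buffer containing 1% Triton, incubate, ultracentrifuge, and dissolve the pellet in SDS sample buffer.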